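Can a viable count change when nothing grows or dies? A cluster of staphylococci forms a single colony, so an enzyme that breaks up biofilm clusters probably lifts the count and can disguise an antibiotic's effect. Any treatment that alters grouping can distort a measure of survival.

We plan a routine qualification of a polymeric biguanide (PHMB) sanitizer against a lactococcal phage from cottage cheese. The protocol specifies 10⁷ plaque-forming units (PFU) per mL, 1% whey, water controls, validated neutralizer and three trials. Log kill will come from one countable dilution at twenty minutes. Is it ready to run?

This protocol also trusts grouping to stay constant. Plaques replace colonies, and the change runs in reverse: PHMB can bind intact phages into clusters, lowering counts and inflating apparent kill. A validated neutralizer does not exclude this, so amend the protocol first.

1. Take samples before dosing and after 2, 10, 20 and 30 minutes, neutralizing each immediately.
2. Plate every tenfold dilution until past the first expected blank, and calculate each titer separately.
3. Flag disagreement between dilutions, and any rise over time exceeding the water control's scatter.
4. If flags recur, do not average. Record "not quantifiable, aggregation suspected".
5. Otherwise record a log reduction in PFU, and request electron microscopy before describing it as kill.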